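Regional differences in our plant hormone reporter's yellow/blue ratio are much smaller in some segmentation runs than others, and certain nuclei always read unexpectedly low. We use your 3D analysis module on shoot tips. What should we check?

Check the masks first, especially which channel defines them. Segmenting on yellow or a combined image loses the nuclei with the least yellow, which flattens regional differences. Loose or merged masks do the same by mixing in background and neighbors. Run one stack with the settings from a good and a poor run, then compare overlays and nuclear counts. Segment on blue only, confirm the voxel dimensions, split touching nuclei and apply identical masks to both channels.

Next, check that you measure original intensities, with background subtracted separately from each channel and no automatic normalization. Divide mean yellow by mean blue for each nucleus, since voxel ratios become unstable at dim edges.

For the low nuclei, inspect the raw slices. Displaced colors call for channel registration, while saturated yellow needs reimaging. Exclude cropped nuclei, dividing cells and damaged cells with blue autofluorescence, using fixed rules that ignore the ratio.

If those nuclei look healthy and stay low with hand-drawn masks, the reading is probably real. Map their positions. With a degradation sensor, a cluster could reflect high hormone, but at the meristem center it may reflect stable blue protein accumulating in slowly dividing cells. Compare a central cluster with a matching nondegradable line too, since pRPS5a-driven VENUS-2A-TagBFP reads low there in Arabidopsis inflorescences even without a degron.

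Once the results match about twenty hand-outlined nuclei, save the settings and reprocess everything. If segmentation remains unreliable, measure small fixed spheres at the nuclear centers.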